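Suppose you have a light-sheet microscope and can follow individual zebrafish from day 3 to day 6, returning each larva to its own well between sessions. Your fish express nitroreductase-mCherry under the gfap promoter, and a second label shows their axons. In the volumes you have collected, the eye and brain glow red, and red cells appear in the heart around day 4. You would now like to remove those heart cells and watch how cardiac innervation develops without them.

Your most consequential choice is how the metronidazole gets into the fish. Put it in the well and you attack glia in the brain too. No amount of imaging will then tell you which loss changed the axons. Put it into the caudal vein, and you can deplete the heart while leaving the retina without detectable change.

Some of you will object that a tiny injection becomes about a hundred times weaker across the body. But where does that vein lead? The heart sees the bolus before the body has diluted it. Others will say that metronidazole enters nervous tissue. It does, but killing requires a sufficient dose. First-pass exposure is our likely explanation, although it has not been measured.

So here is the procedure. Include a nuclear reporter to make cells countable. Between days 3 and 5, inject one group with drug and another with matched vehicle. Try several doses, both once and daily, and settle on the least that depletes the heart. On day 6, measure mCherry in the cardiac and retinal volumes and subtract background. For each organ, loss is one minus the treated mean divided by the vehicle mean. Earlier images cannot replace vehicle controls, because these cells are still appearing. If both organs dim, use less drug.

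Start with around eight fish per group. Showing that the retina is spared takes more, so divide the standard deviation by the smallest difference that matters, square it, and multiply by sixteen. Then check that your retinal confidence interval excludes unacceptable loss. Confirm any axon phenotype by laser ablation of the same cells, with separate controls.

Remember that support is limited to one driver in young larvae. Look directly at the brain, spinal cord and gut, and do not assume success in older fish, in other organs or with more sensitive enzymes.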